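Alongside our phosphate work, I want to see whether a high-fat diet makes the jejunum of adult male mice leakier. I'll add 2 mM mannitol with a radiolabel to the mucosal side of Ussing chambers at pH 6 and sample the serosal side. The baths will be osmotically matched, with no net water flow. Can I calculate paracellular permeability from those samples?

Most people would divide absorptive flux by donor concentration, and here you can. That shortcut overestimates passive permeability for 2 mM phosphate, which crosses this tissue faster inward than outward and needs a reversed gradient at 0 mV as a check.

Mannitol, however, is an uncharged paracellular marker. Neither a carrier nor voltage favors its absorption, and you have no net water flow to drag it along. Measure the one direction as planned, and divide the steady appearance rate by exposed area and mucosal mannitol concentration.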